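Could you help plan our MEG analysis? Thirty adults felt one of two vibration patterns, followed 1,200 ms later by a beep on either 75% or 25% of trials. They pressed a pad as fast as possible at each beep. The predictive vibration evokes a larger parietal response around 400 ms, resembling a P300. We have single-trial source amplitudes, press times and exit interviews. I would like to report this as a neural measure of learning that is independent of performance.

That claim needs two further comparisons. People who know a rule act on it only some of the time, and your response may mark those occasions. A plain subtraction would then understate learning in anyone who knows the rule but waits for the beep.

1. Attach a response time (RT) to every vibration followed by a correctly detected beep. Separate early from late blocks, and people who could state the rule from those who could not.

2. Extract parietal amplitude at about 300–600 ms, keeping source polarity consistent. Extract slow central activity at 600–900 ms as a preparation marker. Both windows precede your beep.

3. Compare the cues at equal speed. Within each person, give each 25% trial an unused 75% partner with an RT within 5 ms, choosing the closest in time. Calculate mean(high − low amplitude). Repeat at 10 and 15 ms.

4. Compare speeds with the cue fixed. Split each person's 75% trials into RT thirds, pair fastest-third with slowest-third trials, and calculate mean(fast − slow amplitude). A similar effect in unaware people would suggest general alertness.

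5. Set both results beside your original difference, with confidence intervals from resampling participants. Search other times and sensors with cluster-based permutation tests.

6. Inspect the leftover RT gap and each person's pair count. Matching needs overlapping RTs and favours people who ignore cues, and scarce pairs make individual scores unreliable. If any pairs span participants, rerun without them.

Steps 3 and 4 decide your wording. If the matched effect disappears and the speed effect resembles the original, report proactive cue use, and rely on the interviews for knowledge. If it persists at all three tolerances, report cue sensitivity beyond speed.

EEG labs disagree on this, so let your own MEG data test it. A null result can hide a small knowledge signal, and sorting by RT cannot prove causation.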